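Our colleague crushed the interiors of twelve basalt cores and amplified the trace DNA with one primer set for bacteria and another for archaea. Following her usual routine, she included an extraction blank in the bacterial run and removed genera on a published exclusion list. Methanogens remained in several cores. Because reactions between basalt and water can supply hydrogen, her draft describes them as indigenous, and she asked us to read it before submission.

The draft's conclusion is premature, because neither precaution tested the methanogens. Her blank never met the archaeal primers, and exclusion lists come chiefly from surveys of bacteria. Archaea, including methanogens, do turn up in extraction blanks, and they would suit the hydrogen explanation just as well as true inhabitants.

She should amplify the saved blank, drilling fluid, field blanks, and no-template controls with both primer sets, then sequence them whether or not bands appear. Using unfiltered data, she should compare each exact methanogen variant's counts and prevalence between cores and controls. Any overlap needs a check for spillover from a rich neighboring sample before deletion.

Variants found repeatedly in cores and never in suitable controls can be called probable residents, ideally supported by an independent extraction. Those about equally represented in controls are possible contaminants. If no controls survive, leftover reagents from the same lots give a partial check, but the paper should say that contamination could not be excluded. Her methanogens may well be real, and too little is known about their frequency in blanks to guess either way.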